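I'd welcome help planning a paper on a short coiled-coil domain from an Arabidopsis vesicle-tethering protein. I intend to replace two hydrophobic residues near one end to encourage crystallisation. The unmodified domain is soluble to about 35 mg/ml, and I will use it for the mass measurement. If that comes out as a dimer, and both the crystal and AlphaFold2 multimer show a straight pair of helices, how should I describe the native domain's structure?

Hold off on calling it a rod until you have its dimensions. For the helical core of human TEX12, this same combination of evidence counts the chains correctly but gives up to double the true solution length. Whether your plant domain behaves that way is an open question. If it does, your paper would depict a compact particle as a long one.

Start by running native and modified domains through size exclusion with multi-angle light scattering, each near 1 and 10 mg/ml. Should their chain counts disagree at either concentration, don't borrow the crystal's overall fold.

Even if they agree, take the native domain for small-angle X-ray scattering with an inline size-exclusion column. This is the step that matters most. Inject more than 5 mg/ml, or around 30 if the dimer dissociates, so that one species dominates.

Read the length where the pair-distance distribution falls to zero. For thickness, plot ln(q × intensity) against q², q being the scattering vector magnitude. The cross-sectional radius is √(−2 × slope) over the linear stretch, typically 8–9 Å for two helices and 10–14 Å for four.

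Publish the rod if it reproduces length, radius and the full profile. If the dimer is much shorter and four helices thick, fit folded-back chains instead.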